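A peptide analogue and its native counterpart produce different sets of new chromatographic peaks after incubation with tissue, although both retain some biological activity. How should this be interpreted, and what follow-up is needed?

The likeliest explanation is that the modification has changed where the peptide is cleaved. Protecting one bond often lets a slower route take over, so different products don't by themselves mean better stability. The remaining activity could come from surviving parent, active fragments or both.

Some differences may also be only apparent, since cleavage at the same bond gives peaks with different retention times if the fragment carries the modification. Other peaks may be tissue components or products of oxidation or deamidation.

I would follow up in this order:

- Run a matched time course. Start with 10 µM of each peptide and sample at 0, 15, 30, 60, 120 and 240 minutes, using three tissue preparations. Quench in three volumes of cold acidified acetonitrile with internal standard, and compare parent half-lives.
- Include tissue alone, peptide in buffer and peptide with heat-inactivated tissue. These reveal background peaks, chemical breakdown and binding, respectively. Spike already quenched tissue to check recovery.
- Identify the main products by LC-MS/MS. The earliest ones best indicate the primary cuts, which selective peptidase inhibitors can help assign to an enzyme class. Fragments ionise differently, so quantifying them requires standards.
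- Compare activity with the amount of parent remaining. Assay several dilutions of each incubate against a parent curve in identically processed tissue blank, with the solvent removed. Dilution matters because a saturated assay can look unchanged after most of the peptide has gone.

If activity tracks the parent, there is no need to invoke active metabolites. If it exceeds the prediction, collect fractions, find the active one and confirm it with a synthetic fragment. If it falls short, look for an inactive product coeluting with the parent, or an antagonistic fragment.

An analogue that stays potent for the exposure you need can go forward despite its different products. Otherwise, protect its earliest cleavage site and repeat, or develop a stable active fragment instead.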